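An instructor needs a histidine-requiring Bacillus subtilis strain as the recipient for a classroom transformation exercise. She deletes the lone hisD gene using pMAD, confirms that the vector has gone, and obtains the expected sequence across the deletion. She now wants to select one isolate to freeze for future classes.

Her recipient must lack hisD everywhere. Construction can, at an unknown rate, leave a copy at another chromosomal position. Junction data arise from the original position and vector tests from plasmid sequences, so neither would change.

Detection must therefore rely on the removed DNA itself. She should amplify with two gene-specific primers entirely within that stretch and keep an isolate giving no product. That blank counts only when parental DNA gives the band, a no-template reaction is empty, and the isolate's DNA amplifies at an unrelated gene.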